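"All equally harmless." That is what you might say after leaving several ceramic bone scaffolds with red blood cells for an hour. Come back tomorrow, and some may have burst a large share of the cells, possibly through gradual changes in ions or pH. The general trouble is that a test stopped early cannot distinguish "never" from "not yet".

Now let's visit a veterinary laboratory.

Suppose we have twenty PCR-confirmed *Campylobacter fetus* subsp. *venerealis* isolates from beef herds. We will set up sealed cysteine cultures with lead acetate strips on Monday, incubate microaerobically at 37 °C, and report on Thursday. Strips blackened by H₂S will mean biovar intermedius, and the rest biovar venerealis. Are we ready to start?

Look at how an isolate earns the name venerealis. It only has to do nothing until Thursday, and anything slow will manage that. Thursday is our one-hour blood test, and white paper is our unbroken cells. The chemistry is different, but the error runs the same way: we will count too few producers.

And we know that roughly one intermedius isolate in five is still negative at 72 hours. So on Thursday, write "pending", even if growth looks excellent. Keep the cultures, with an uninoculated control, until Saturday, because five days catches most of those missed. Anything still white goes to L-cysteine transporter PCR, where 714 base pairs indicates intermedius and 310 indicates venerealis.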